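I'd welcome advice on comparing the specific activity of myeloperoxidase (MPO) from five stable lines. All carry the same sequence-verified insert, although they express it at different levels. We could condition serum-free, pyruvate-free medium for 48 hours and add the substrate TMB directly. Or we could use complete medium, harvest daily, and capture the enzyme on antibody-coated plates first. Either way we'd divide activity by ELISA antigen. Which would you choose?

A stray mutation is the usual fear with stable lines, and your sequencing disposes of it. The real difference between your options is how long the product waits, and in what company. Unless something stabilises it, a protein can keep losing its original state without its total amount changing. In refrigerated respiratory syncytial virus, for example, the fusion protein flips irreversibly into another shape within days, yet remains detectable.

For MPO the change is chemical. Hydrogen peroxide from cells and light-exposed medium inactivates it for good, while the ELISA still counts it. Each line loses a different share, so your ranking could even reverse. Leaving out serum and pyruvate, which scavenge peroxide, probably makes this worse.

Take the second route, but add catalase from the start of conditioning, because care after harvest restores nothing. Begin near 0.5 µM and find one dose at which specific activity has stopped rising in all five lines. Shield cultures from light and supply fresh catalase at each daily change. At collection, add 50 nM catalase and 1 mM PMSF, spin, and freeze at −80 °C.

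Capture now becomes essential, since catalase would consume the assay's peroxide. Coat plates with 2 µg/mL polyclonal antibody, bind the MPO, wash, and develop with TMB for 30–45 minutes, keeping separate wells for the ELISA.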